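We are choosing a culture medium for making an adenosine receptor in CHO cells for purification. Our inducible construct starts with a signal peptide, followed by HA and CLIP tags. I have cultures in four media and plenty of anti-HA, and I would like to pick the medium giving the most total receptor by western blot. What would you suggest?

Rank the media with anti-SNAP/CLIP. Even on denaturing westerns, anti-HA can miss mature, N-glycosylated receptor, which may be most of your product, so it could favor whichever medium leaves the most unprocessed protein.

Induce an extra culture with tunicamycin present throughout, and run it beside your samples and parental CHO lysate. The receptor band that yields to a faster one is mature. For each medium, add the background-subtracted mature and immature bands and divide by the loading signal. The problem is unproven for your construct, so check a duplicate blot with anti-HA.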